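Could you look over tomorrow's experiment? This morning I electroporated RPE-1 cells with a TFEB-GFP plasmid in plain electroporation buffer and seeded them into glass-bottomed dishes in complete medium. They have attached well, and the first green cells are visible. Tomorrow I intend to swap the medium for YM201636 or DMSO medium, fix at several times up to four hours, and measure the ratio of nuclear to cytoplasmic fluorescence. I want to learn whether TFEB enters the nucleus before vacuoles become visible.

Your direct swap is fine. The thing I check whenever YM201636 follows plasmid delivery is how the DNA got in. This inhibitor has been seen to precipitate with transfection reagents, which can lower the dose the cells receive. After such a reagent, I would rinse at least three times with complete medium before treating. You used an electrical pulse in plain buffer, so your dishes contain no such reagent and the extra rinses are unnecessary.

I would run it this way:

1. Make up the inhibitor in fresh, prewarmed complete medium, along with a matching DMSO control. Include a few concentrations if you have not yet established one for RPE-1 cells.
2. Fix an untreated dish to define the starting distribution of TFEB.
3. Remove the old medium from the remaining dishes, add treatment medium and note the time.
4. Fix drug and vehicle dishes together at each time point, since fresh nutrients can themselves shift TFEB.
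5. Score vacuoles and the nuclear ratio in the same cells, choosing cells with comparable expression, and compare when each first departs from vehicle.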